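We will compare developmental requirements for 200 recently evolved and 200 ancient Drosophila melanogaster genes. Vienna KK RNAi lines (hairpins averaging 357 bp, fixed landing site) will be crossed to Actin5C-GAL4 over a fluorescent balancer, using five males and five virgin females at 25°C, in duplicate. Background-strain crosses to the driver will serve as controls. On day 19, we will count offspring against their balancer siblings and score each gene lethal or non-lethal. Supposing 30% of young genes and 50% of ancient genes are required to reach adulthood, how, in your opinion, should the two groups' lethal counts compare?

The count responds to whether flies carrying both driver and construct survive to adulthood. Perfect knockdown with no side effects would give about 60 lethal young genes and 100 lethal ancient ones, but an essential gene scores only if its product falls below the level that development needs.

That condition often fails. Long hairpins driven by Actin5C-GAL4 at 25°C, without extra Dicer-2, can leave substantial transcript, and maternally supplied protein escapes altogether. Many genes tolerate a large reduction in dose. Recovering the true counts would require nearly every knockdown to be sufficient, which is unlikely. If, as a rough illustration, half are sufficient, the counts become 30 and 50. The ratio survives only if knockdown is equally effective in both groups, and duplicate crosses will simply reproduce the misses.

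Lethality would also appear if none of the genes were essential. Despite the nominally fixed site, roughly a quarter of KK lines carry an insertion at 40D, where GAL4 can drive the neighbouring gene tiptop and kill pupae regardless of the hairpin's target. The background strain lacks that UAS insertion, so its cross will look healthy. If this kills roughly a fifth of lines in each group, the illustrative counts become 64 and 80. The gap of 16 is then less than twice its sampling error of about 10, and the totals look deceptively reasonable because false positives replace missed genes.

Ancient genes should therefore give somewhat more lethals, but probably with a much smaller gap than 60 versus 100, and the groups could appear statistically indistinguishable. Similar counts would not show that young genes are equally essential. The lines should be genotyped for 40D, with carriers cleaned or replaced, and the miss rate estimated in each age group using genes with known lethal null alleles or by testing knockouts of a sample of non-lethal genes.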